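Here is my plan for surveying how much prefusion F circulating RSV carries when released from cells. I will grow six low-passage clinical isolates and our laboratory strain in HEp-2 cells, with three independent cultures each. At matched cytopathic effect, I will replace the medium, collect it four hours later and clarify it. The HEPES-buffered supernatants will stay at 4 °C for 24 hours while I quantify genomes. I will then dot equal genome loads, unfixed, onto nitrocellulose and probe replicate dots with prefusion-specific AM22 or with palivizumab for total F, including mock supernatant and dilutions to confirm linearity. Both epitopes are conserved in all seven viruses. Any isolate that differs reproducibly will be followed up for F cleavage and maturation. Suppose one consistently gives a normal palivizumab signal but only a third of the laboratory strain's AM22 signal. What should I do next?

A threefold gap across independent cultures is unlikely to be blotting noise, and your dilutions and mock would expose saturation or background. Conserved epitopes make poor recognition by AM22 unlikely too. Genome counts can misrepresent how much protein you load, but the normal palivizumab signal says comparable F reached the membrane. Matching cytopathic effect and replacing the medium also limit differences in debris and old virus. So I would believe that less of this isolate's F is prefusion on the dot.

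But was that so when it left the cells? Your virus is at most about four hours old at collection, then waits another 24. Prefusion F is metastable and refolds irreversibly, losing the AM22 epitope while keeping the one palivizumab binds. HEPES limits pH drift, and cold generally slows refolding, but neither shows that all seven viruses keep their F intact for a day. Identical storage doesn't ensure identical losses, because substitutions far from either epitope can alter stability.

Suppose both viruses emerge with the same prefusion fraction, and the laboratory strain retains 90 percent of it in the refrigerator while the isolate retains 30 percent. You would see exactly your result, in every replicate. You could then spend months on cleavage and maturation seeking a difference in what the cells release, when the gap arose in the tube.

I can't tell from these data which happened, but finding out is cheap. The ratio of AM22 to palivizumab already corrects for loading, so you can blot without waiting for genome counts, provided you keep the dilution series to stay in the linear range.

Hold off on the cleavage work, and collect fresh four-hour supernatants from this isolate and the laboratory strain, three cultures each. Dot and probe part of each immediately, and the rest after 24 hours at 4 °C. If the gap appears or widens with storage, you have a difference in stability after release. If it is full-sized at harvest, storage is cleared, and cleavage and maturation become worth pursuing.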